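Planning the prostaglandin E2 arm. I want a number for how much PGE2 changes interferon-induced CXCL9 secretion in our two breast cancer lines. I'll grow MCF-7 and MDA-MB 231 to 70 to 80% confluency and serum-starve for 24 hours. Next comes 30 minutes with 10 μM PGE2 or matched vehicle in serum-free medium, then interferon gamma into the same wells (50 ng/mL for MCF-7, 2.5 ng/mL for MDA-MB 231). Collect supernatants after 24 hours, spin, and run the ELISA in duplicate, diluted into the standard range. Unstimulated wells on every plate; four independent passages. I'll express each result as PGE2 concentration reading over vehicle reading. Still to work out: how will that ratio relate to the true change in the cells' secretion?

The ELISA measures CXCL9 accumulated over 24 hours. Treated and vehicle wells share the same medium, solvent, interferon dose and handling, so proportional losses to plastic or during the spin cancel in the ratio. PGE2 is a small lipid with no reason to disturb a sandwich assay for a protein, and reading within the standard range avoids compression.

Could PGE2 change cell number enough to pass for a change in secretion? The wells start equally dense, already starved and dividing slowly, and stay serum-free for just one more day. Any difference should be small beside a change of, say, twofold. The unstimulated wells will show basal output, which should be slight next to induced CXCL9. The different interferon doses don't distort either ratio, since each line has its own control.

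I'll calculate one ratio per passage and report the geometric mean with its confidence interval for each line. That ratio should match the true fold change in secretion under these conditions, within ordinary replicate scatter, so 0.5 means secretion was about halved.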